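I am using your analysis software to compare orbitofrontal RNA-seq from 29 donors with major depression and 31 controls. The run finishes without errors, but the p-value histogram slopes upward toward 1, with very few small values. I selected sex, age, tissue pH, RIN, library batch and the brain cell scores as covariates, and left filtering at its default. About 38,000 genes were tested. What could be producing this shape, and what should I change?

My first suspect is the filtering. Testing 38,000 genes means including many with almost no reads, which can pile up p-values near 1. Require about 10 counts, or the equivalent in counts per million, in at least 29 samples, then renormalise and rerun. That usually leaves around 15,000 to 20,000 genes. To confirm, split your existing histogram by mean expression. If only the lowest group slopes upward, filtering is the fix.

If well expressed genes slope upward too, the next suspect is strong unmodelled variation that is balanced between cases and controls. It inflates the error estimates without separating the groups, making the tests conservative. Look at principal components of the residuals for outliers or clustering by brain bank, extraction date, agonal state or dissection. Add any factor you identify, or estimate a few surrogate variables with sva while protecting diagnosis. If donors were matched in pairs, account for the pairing.

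Then check the cell scores. Correlated covariates cost power, and scores derived from the same expression data can absorb real disease signal, although this usually flattens the histogram rather than tilting it. Rerun without them, and if the shape changes substantially, try just their first two principal components and report results with and without adjustment. If they include BRETIGEA's oligodendrocyte progenitor (OPC) score, drop it unless its markers correlate with one another in your samples. It tends to be unreliable, at least in aged cortex, though it is unlikely to explain your slope. Also confirm that you supplied the expected input, normally raw counts, since logged or normalised values can distort a count model.

If the slope persists, export the counts and fit the same design in limma-voom. A flat histogram there points to the original run's settings or variance estimation. Shuffling diagnosis labels within batches also helps, as a slope that survives shuffling suggests a problem with the counts or test, while one that disappears suggests hidden structure balanced across your groups.

A flat histogram with few hits would be a credible outcome, because depression effects in bulk cortex are small for 60 donors. In that case, use a gene set test such as camera to look for coordinated shifts.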